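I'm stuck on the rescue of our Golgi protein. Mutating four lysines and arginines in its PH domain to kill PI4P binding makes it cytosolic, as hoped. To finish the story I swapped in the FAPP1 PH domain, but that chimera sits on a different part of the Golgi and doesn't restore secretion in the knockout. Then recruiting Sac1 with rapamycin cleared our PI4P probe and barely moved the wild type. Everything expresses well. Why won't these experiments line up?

Your results line up if PI4P isn't the main thing holding your protein at the Golgi. My best bet is that the PH domain binds a protein, perhaps an Arf or Arl GTPase, and your four substitutions disrupted that contact. Basic residues assigned to a lipid pocket can support protein binding instead, so mutating them together can make a modest lipid contribution look essential. FAPP1 brings its own preference for PI4P and Arf1 at the trans-Golgi network, so it wouldn't replace that interaction.

Alternatively, the mutant may be misfolded, which good expression doesn't exclude. Less likely, your protein uses a PI4P pool that Sac1 missed, or releases slowly. Longer recruitment, or PI4KIIIbeta inhibition with Sac1 targeted to your protein's cisternae, would address that.

I'd first image the wild type live in 5 µg/ml brefeldin A alongside a Golgi membrane marker. Release within two to five minutes, before the Golgi disperses, points to Arf. Try it with Sac1 recruitment too, since either contact might suffice. Meanwhile, make the four single substitutions, and compare purified wild-type and mutant domains by thermal shift and on liposomes with and without PI4P. Test the folded ones for binding to GTP-loaded Arf1, falling back on proximity labelling and co-IP to find other partners. The two activities may not separate, but a single mutant that loses PI4P binding while keeping its partner and Golgi localisation would strongly support this explanation.

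For the rescue, tether the quadruple mutant to the cisternae where the wild type lives. Restored secretion would show that the basic patch is needed mainly for targeting, whether through lipid or protein.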